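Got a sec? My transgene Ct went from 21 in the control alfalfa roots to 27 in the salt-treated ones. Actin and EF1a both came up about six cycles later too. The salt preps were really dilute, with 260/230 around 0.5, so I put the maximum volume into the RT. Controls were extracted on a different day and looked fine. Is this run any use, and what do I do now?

This run can't tell you whether salt changes expression. Both references moved with the transgene, so the roughly 64-fold drop is almost certainly technical. Normalising gives about no change, but I wouldn't trust that across six cycles. You probably have too little RNA plus inhibition from guanidine, salt or polysaccharides, made worse by loading the maximum volume.

1. Run the salt cDNA neat, at 1:5 and at 1:25. Each step should add about 2.3 cycles, and smaller gaps mean PCR inhibition. To catch RT inhibition, reverse transcribe control RNA with and without some salt prep added. A later Ct in the mixture confirms it.
2. Measure the RNA by Qubit and check its integrity if you have enough, since absorbance readings are unreliable in dilute preps.
3. If it is intact, concentrate it on a cleanup column, or ethanol precipitate with glycogen and wash twice in 75% ethanol.
4. If it is degraded or scarce, extract again from more tissue, processing control and salt roots together. Briefly rinse and blot roots before freezing, and use CTAB with LiCl precipitation if your kit still struggles.
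5. Repeat the RT with equal amounts of DNase-treated RNA, say 200 to 500 ng, and include no-RT controls.

You can trust the comparison once both references sit within about a cycle across treatments.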